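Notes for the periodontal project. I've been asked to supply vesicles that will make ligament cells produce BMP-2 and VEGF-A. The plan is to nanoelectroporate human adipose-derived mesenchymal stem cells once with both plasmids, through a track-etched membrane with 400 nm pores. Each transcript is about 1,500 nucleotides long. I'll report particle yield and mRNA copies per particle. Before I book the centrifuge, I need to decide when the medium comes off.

My habit would be to allow a full day for expression and export, but that would dilute my best vesicles with poorly loaded ones. In these cells, vesicle mRNA peaks about 8 h after poration and then drops quickly. Whatever accumulates late adds to my particle count while lowering copies per particle.

Could I let the culture tell me when it's ready? Cellular mRNA stays high beyond a day, so a lysate would encourage me to keep waiting. Counts would mislead me too, since release peaks at around 12 h and surges even without plasmid.

So I need a window that starts straight after the pulse and spans both peaks. The first 16 h gives vesicles that produce protein in recipient cells. It isn't a proven optimum, but working vesicles are what I've been asked for.

I'll porate at 17:00 and put the cells directly into α-MEM with 2% exosome-depleted FBS at 37 °C. At 09:00 I'll harvest, spin at 2000×g for 30 min, and run tangential flow filtration and size exclusion at 4 °C.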